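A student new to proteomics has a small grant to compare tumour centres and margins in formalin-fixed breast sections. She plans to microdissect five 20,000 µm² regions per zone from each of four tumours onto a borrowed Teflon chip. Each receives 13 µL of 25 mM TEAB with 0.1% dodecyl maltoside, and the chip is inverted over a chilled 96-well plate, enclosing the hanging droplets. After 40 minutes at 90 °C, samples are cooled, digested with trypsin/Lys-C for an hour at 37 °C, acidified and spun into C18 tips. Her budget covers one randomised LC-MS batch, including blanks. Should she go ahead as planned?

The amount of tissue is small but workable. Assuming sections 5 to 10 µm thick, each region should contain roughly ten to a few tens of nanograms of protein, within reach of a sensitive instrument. With only one batch available, each ingredient borrowed from tube protocols deserves a question about what it does here. TEAB sets the digestion pH in any vessel. Dodecyl maltoside guards against losses to walls, yet most of this droplet's surface faces air and the remainder touches Teflon.

One might still expect it to be harmless, and only limited experimental evidence in this format has suggested otherwise. The detergent tends to reduce peptide and protein identifications in hanging droplets, even at low doses. The cause is unsettled and results differ between laboratories, so the penalty may not hold for her sections.

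She should therefore make detergent-free TEAB her default and verify that choice before preparing the main samples. Taking four regions per zone frees eight injections, enough for a rough comparison of four adjacent pairs with and without detergent. She should search the two conditions separately, restore the detergent only if it clearly identifies more, and then run the randomised study with blanks as an exploratory comparison paired within tumours.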